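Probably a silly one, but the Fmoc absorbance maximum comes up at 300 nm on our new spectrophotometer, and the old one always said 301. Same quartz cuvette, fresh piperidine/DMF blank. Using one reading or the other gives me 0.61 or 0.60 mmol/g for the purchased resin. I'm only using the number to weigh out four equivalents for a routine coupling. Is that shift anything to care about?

No, that shift is nothing to care about. A 1 nm difference is within the normal wavelength tolerance between routine spectrophotometers, and the band is broad enough that the absorbance barely changes. Your two loadings differ by under 2%, which is less than the usual scatter from weighing a few milligrams of resin and diluting the solution.

Use 0.61 mmol/g and go ahead with the coupling. If the true value is 0.60, you'll have added 4.07 equivalents instead of four. For future loadings, read at the new instrument's maximum and keep your usual extinction coefficient.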